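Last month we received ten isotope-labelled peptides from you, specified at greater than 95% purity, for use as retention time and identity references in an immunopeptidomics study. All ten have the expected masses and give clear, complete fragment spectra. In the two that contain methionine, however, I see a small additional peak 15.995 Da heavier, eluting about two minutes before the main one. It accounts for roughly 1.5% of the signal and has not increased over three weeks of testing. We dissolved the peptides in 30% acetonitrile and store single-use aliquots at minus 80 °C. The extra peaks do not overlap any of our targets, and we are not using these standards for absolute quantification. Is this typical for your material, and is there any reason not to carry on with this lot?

Yes, this is typical of methionine-containing synthetic peptides, and there is no reason to stop using the lot. The extra 15.995 Da and earlier elution are characteristic of methionine sulfoxide, which forms in small amounts during synthesis and handling. A stable level of about 1.5% is consistent with the purity specification and will not affect their use as retention time and identity references.

Your single-use aliquots at minus 80 °C are appropriate, so just keep them tightly capped and avoid long stays in the autosampler. We would only look into it if the peak began to grow steadily.

The minor peaks may even be useful. Endogenous methionine peptides are often partly oxidised, so recording these retention times and spectra gives you a reference for those forms too.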